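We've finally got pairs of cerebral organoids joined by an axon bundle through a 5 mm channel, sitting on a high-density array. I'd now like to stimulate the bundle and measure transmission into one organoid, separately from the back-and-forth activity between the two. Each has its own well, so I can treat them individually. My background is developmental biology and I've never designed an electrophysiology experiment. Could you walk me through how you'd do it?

I'd block excitatory synapses in one organoid (A), stimulate the bundle, and record the other (B). This breaks the loop while axons still conduct. Avoid silencing A with the spike blocker tetrodotoxin (TTX), which might seep into the channel and disable the axons you're stimulating.

- Using electrodes under the bundle, give biphasic pulses (200 µs per phase) every 20 seconds, increasing strength within the manufacturer's limits until B responds reliably. Record 30 trials.
- Add the glutamate blockers NBQX (10 µM) and D-AP5 (50 µM) to A, keeping its level lower to limit leakage. Wait 30 minutes and repeat, checking that A no longer bursts. Early spikes in B, roughly 5 to 50 ms, are your readout.
- Add both to B and repeat. Responses that disappear were synaptic, while survivors reflect directly stimulated axons.

Practice on one pair first. B's own axons also get stimulated and can excite their neighbors, so proving direction needs optogenetic stimulation of A's axons.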